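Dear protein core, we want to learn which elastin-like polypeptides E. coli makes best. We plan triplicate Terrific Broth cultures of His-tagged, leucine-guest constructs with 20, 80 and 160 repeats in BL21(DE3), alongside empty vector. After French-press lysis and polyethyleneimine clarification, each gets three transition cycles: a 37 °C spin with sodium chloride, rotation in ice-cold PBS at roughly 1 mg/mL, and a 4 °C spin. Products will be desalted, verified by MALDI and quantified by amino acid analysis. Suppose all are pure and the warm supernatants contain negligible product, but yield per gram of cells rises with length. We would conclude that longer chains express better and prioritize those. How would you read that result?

Purified yield reflects both how much polypeptide the cells made and what fraction survived purification, so the question is whether recovery could vary with length. The obvious concern is that the 20-repeat chain, with its higher transition temperature, escapes the warm spin. Negligible product in the warm supernatants rules that out. Amino acid analysis avoids length-dependent errors in absorbance or dye binding, while MALDI and the purity checks make truncations or contaminants unlikely explanations. Greater mass need not mean more molecules, but mass is a reasonable measure for choosing a production construct.

The unexamined material lies in the cold pellets. Leucine makes these polypeptides very hydrophobic, with transition temperatures that can approach the temperature of the cold steps. Product aggregated inside cells can leave with the debris and polyethyleneimine precipitate. Product that fails to redissolve in PBS is then discarded at each 4 °C spin. Either loss would leave a pure final sample and clean warm supernatants. As a rough illustration, recovering 50 versus 90 percent per cycle creates a sixfold difference after three cycles, with identical expression.

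The direction of this bias matters. Equilibrium solubility predicts greater cold losses for longer chains, which would make the observed trend an underestimate. However, redissolving a salted, compacted pellet also depends on kinetics and structure. Although findings are mixed across laboratories, short hydrophobic chains may pack into persistent aggregates, and dilution to 1 mg/mL does not guarantee that these disperse. Since the discarded fractions could hold most of the product, the expected direction alone is insufficient reassurance.

The result would show with good confidence that longer chains give more purified material by this procedure. Better expression is plausible, but there is a moderate risk that recovery produced the ranking. Before prioritizing on expression, add one check: solubilize whole-cell aliquots, clarification pellets and cold-spin pellets in urea, and quantify product by anti-His dot blot against each construct's own purified standard. If total product still rises with length, the conclusion stands.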